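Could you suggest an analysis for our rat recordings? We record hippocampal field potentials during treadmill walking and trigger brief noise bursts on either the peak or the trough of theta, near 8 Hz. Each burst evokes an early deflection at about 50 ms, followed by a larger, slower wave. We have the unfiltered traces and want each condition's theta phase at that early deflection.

Cut every raw trace at 50 ms before any filtering. Fourier transform it, remove negative frequencies, double positive ones, and multiply by the complex response of a causal 6–10 Hz band-pass. Transform back and read the endpoint's angle.

Filtering whole traces in both directions lets the later wave spread backward, which can nearly merge conditions that were properly opposite at onset. Merging therefore doesn't show that your triggers missed. This explanation is tentative and comes from human alpha, so compare both estimates over time in your rats, remembering that causal estimates lag.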